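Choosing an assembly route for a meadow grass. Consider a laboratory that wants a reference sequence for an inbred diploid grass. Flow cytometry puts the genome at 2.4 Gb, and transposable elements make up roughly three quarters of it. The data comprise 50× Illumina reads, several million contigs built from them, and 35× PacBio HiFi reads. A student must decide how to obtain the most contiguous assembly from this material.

Assemble the HiFi reads directly, for example with hifiasm.

Short-read contigs need attention when long reads are shallow and noisy, and DBG2OLC must rely on contigs to find overlaps. Collapsed repeats then connect unrelated reads, so only contigs in the single-copy depth band and above about 300 bp should be supplied.

This laboratory has accurate long reads at 35×, which can be overlapped without such help. The Illumina contigs never serve as anchors, so filtering them would change nothing. The student should proceed with the standard long-read workflow.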